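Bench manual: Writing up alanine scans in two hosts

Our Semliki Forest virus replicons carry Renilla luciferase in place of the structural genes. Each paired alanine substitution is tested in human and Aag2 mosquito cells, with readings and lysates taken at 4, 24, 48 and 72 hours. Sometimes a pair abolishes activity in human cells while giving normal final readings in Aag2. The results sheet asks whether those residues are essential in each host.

1. Leave "dispensable" unwritten, because wildtype revertants can take over by 48 to 72 hours, even without spread.
2. Sequence RT-PCR products from DNase-treated input and Aag2 RNA to identify what replicated. Include a control lacking reverse transcriptase.
3. Track wildtype peak height divided by combined peak heights at each substitution. An increase means the mutation is costly in Aag2 too. Retest a newly verified clone, as contamination mimics reversion.
4. Accept tolerance only with RNA well above polymerase-dead levels, stable sequence throughout and normal early kinetics, since leftover input and compensatory changes also mislead.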